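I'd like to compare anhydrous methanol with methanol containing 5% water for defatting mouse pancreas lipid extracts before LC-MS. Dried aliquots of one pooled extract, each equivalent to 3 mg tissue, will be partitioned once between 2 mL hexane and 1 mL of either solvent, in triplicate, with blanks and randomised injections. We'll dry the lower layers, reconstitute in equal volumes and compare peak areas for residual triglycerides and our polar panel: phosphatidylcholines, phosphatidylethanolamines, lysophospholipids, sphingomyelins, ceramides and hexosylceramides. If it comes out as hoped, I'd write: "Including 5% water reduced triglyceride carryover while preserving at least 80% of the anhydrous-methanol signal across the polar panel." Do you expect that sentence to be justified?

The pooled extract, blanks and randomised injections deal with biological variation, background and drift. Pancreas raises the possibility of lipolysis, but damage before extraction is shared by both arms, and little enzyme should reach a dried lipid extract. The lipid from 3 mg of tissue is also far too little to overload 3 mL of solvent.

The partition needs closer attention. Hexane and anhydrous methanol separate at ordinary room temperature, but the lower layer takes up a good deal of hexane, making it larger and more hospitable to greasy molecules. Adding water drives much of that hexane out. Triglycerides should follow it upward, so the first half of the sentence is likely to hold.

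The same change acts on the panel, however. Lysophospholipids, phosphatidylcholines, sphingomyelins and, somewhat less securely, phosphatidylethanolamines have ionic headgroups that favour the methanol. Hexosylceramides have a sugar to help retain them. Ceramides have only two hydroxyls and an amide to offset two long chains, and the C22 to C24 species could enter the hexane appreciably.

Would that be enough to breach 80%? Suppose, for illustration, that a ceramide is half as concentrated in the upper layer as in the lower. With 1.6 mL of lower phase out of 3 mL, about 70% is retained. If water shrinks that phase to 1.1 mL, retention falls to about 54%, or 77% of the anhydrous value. Shrinking the lower phase could thus be enough by itself, before allowing for its greater polarity. That argument applies to any ceramide with appreciable hexane solubility, so I should ask whether the problem stops at the longest species at all.

Theory won't settle that, or fix the amount lost. The answer is empirical and rests on a narrow base: in this solvent pair, ceramides tend to lose a little over half their methanol-layer signal at 5% water, and chain length is no useful guide to which lose most. Hexosylceramides and the phospholipid classes are barely affected. Drying and reconstituting in equal volumes cannot restore material left in the hexane, and a total dominated by phosphatidylcholines would merely hide its absence.

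I therefore expect lower triglyceride carryover, but not 80% preservation "across the polar panel". Go ahead with the triplicates, judging ceramides on their own peak areas, and assay both layers for a few short and long species to verify the transfer in your extract. The sentence you are likely to be able to defend names the phospholipids, including sphingomyelins and lysophospholipids, and the hexosylceramides as retained, and says that ceramides were markedly depleted.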